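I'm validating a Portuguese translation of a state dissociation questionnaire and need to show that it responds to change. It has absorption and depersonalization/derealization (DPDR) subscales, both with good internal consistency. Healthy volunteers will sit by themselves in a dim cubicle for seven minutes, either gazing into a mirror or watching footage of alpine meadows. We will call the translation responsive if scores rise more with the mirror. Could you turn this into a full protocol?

Your comparison could make a good translation fail. Solitary, passive viewing in low light is a mild induction: it raises absorption broadly, and DPDR in people with average or high trait dissociation. A sensitive questionnaire would register increases in both groups, leaving little difference between them.

1. Make reading the reference condition. Display a neutral factual article, perhaps on the history of ceramic tiles, for seven minutes in the same cubicle and light. Say, "Please read this article until I ask you to stop." This is the most valuable change.

2. Randomize volunteers to reading or mirror gazing. Add a meadow group only if you can afford three arms.

3. Administer an established trait dissociation scale on a separate day, so the session cannot colour the answers.

4. Score DPDR and absorption separately at baseline and immediately after exposure. If a validation task follows, keep it brief and measure again afterwards, because the state may fade within roughly ten minutes.

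5. Register your predictions. In average and high dissociators, DPDR should rise with the mirror and meadows but change little with reading, while absorption may rise everywhere. Low dissociators may show no DPDR response.

6. Model each subscale as condition × time × trait, with a random intercept for participant. Contrast reading with the inducing conditions together, then meadows with mirror if you ran both.

7. Estimate the change within the reading group at the trait mean and one standard deviation either side. If DPDR rises there, a null group difference does not establish that your translation is unresponsive.

Reading has had little testing as a control, and only in students, so pilot your article with an established state measure. Do not discard absorption items merely because readers endorse them, since people can become engrossed in an article too.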